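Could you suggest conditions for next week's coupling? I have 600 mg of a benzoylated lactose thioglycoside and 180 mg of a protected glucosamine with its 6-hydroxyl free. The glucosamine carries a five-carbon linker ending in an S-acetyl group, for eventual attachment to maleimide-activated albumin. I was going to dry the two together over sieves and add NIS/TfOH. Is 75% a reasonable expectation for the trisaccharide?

Preactivate the donor with p-TolSCl/AgOTf, and keep the glucosamine out of the flask until that is complete. Your linker's thioester is a likely second target for sulfur-seeking promoters. With the sugars premixed, either promoter system could leave you with hardly any trisaccharide, whereas spending the promoter first can deliver around 70%.

Try this with 30 mg of donor, counting equivalents against it.

1. Stir the donor at 0.1 M in dry dichloromethane over activated 4 Å sieves for 30 minutes, then cool to −78 °C.
2. Add 3 equivalents of AgOTf in 1:1 ether/dichloromethane and wait five minutes.
3. Inject 1.0 equivalent of p-TolSCl. Any surplus would threaten your linker.
4. Verify by TLC that no donor remains.
5. Now run 0.9 equivalent of acceptor solution slowly down the cold wall.
6. Warm to −20 °C over an hour, quench with diisopropylethylamine when the acceptor is consumed, and filter.

This advice rests on narrow evidence, so check the product by MS and NMR, including the S-acetyl signal, before committing the rest.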